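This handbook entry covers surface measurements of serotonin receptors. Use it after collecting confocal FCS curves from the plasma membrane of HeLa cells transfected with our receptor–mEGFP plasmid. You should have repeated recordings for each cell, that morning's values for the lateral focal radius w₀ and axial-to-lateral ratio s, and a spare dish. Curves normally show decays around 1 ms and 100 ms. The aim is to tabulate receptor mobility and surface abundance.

Most people first fit the early decay as blinking. However, the focus includes cytoplasm, where membrane-bound receptor can diffuse on that timescale and be miscounted as surface protein.

1. Fit both pools, with separate photophysics: G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞. N denotes apparent number, T dark fraction, f fast amplitude fraction and G∞ offset.
2. Fix s and start τT at 5–10 µs. Keep it well below τfast so it cannot absorb diffusion.
3. Double the pinhole diameter on the spare dish. This check matters most, because the assignment is established for few receptors. Diffusion times lengthen, so treat an unchanged τfast as photophysics.
4. Compare weighted residuals with an exponential alternative, because adjusted R² can mislead.
5. Focus inward. An internal source raises f without changing either diffusion coefficient.
6. Blot cell fractions to exclude cleaved tag, and try surface-only labeling if available, which should lower f.
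7. Tabulate D = w₀²/(4τD) for each pool. Call the confirmed fast term "fast intracellular diffusion," since its carrier is uncertain. Take 1 − f as the surface share only if both species are equally bright.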